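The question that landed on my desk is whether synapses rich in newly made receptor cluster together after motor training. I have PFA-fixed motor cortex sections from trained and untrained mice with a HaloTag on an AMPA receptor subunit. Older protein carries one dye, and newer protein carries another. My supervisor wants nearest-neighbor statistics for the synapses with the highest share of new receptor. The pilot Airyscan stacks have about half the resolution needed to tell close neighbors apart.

A rushed map could show clusters that the preparation created. Merged puncta hide the closest neighbors, and separating them with a standard expansion protocol brings in protease or hot SDS. Either can release the protein that holds the dye in the gel. If that loss were patchy, faint synapses would vanish in patches too. I have no direct measurement of such losses, so I would rather avoid the treatment.

Twofold expansion needs no softening if I use light anchoring and a gel rich in acrylamide but poor in acrylate. It also needs no salt to limit swelling, since intact sections settle near twofold in pure water.

First I give the sections an hour in acryloyl-X at 0.033 mg/ml in PBS. They then shake for half an hour on ice in PBS plus 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO, 2 mg/ml APS and 2 mg/ml TEMED. I set the gels in chambers at 37°C for an hour, cut away the excess, and immediately start three washes in pure water, an hour apiece.

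Unsoftened brain deforms in water in some labs, for reasons not yet isolated, and deformation would spoil my distances. Before committing the batch, I inspect one section for cracks, confirm that landmarks spread evenly, and compare its background-corrected regional sums before and after swelling.

For imaging, I press a coverslip onto four grease dabs around each gel in a glass-bottom well. I use Airyscan with a 40×/1.2 water lens and roughly 57 × 57 × 230 nm voxels. After registration, segmentation and local background subtraction, I calibrate both dyes against standards taken at those settings and compute new/(new + old). Finally, I divide coordinates by the measured expansion factor and compare nearest-neighbor distances among high-scoring synapses with those obtained by shuffling scores across synapse positions within each stack.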